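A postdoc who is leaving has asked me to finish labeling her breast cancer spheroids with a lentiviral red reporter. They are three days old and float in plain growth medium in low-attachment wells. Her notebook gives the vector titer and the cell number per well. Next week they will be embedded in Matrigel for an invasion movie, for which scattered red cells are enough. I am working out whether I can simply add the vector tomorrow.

I would worry about access if these spheroids were already inside set Matrigel, which stops nearly all lentiviral labeling. Labeling after embedding would be a reason to use Matrigel mixed 1:1 with 0.5 wt% alginate microgels. Mine will be floating in medium when the vector arrives, so no gel stands in its way and I need no special matrix. I will add it tomorrow at a few doses, leave one well untreated, and check for red cells after several days. Then I will wash the spheroids and embed them as planned.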